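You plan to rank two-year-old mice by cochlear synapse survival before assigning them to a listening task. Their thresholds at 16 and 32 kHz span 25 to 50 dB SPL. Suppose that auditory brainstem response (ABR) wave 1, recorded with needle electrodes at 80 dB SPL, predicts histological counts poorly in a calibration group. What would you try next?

Model answer: Only a strong stimulus has been tried. Driving a system hard can override nuisance differences in sensitivity, but may also obscure the deficit of interest, so a method can disappoint because of its setting.

Here the loud tone is meant to minimize outer hair cell effects. It may also recruit distant cochlear regions and conceal local fiber loss, though the mechanism is unsettled. Abandoning the ABR now could mean discarding a good predictor.

For broad synapse loss in mice, wave 1 at 60 dB SPL predicts counts better than either the 80 dB amplitude or growth slopes, even with varied thresholds. It roughly equals the best envelope following response. I would therefore record at 60, adding averages for the poorest ears, refit against histology, and compare errors by cross-validation grouped by animal before ranking the mice.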